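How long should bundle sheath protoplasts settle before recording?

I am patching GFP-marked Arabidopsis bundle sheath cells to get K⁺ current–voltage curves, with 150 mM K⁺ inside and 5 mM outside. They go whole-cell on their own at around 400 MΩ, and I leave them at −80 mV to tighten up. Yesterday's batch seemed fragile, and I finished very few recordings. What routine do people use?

Hold at a command of 0 mV, starting before contact, and wait until the current has fallen to a steady level. Ten minutes is usually enough.

Your −80 mV looks sensible because it is near the K⁺ equilibrium potential. But when these cells break in without a gigaseal, parking them there often brings on a steadily increasing inward current and then cell loss. Your batch may have been fine.

Once the baseline is flat, use small test steps to assess access and input resistance, as a small current at zero says little about the seal. Then run one-second steps from +120 to −160 mV, going back to 0 mV for 20–30 seconds after every sweep. The cells cope with short negative excursions.

Most of the AKT2-like conductance can remain open at this hold, so turn off P/N subtraction, which would remove real current. Correct for the junction potential afterward.

The advice comes from a single lab using protamine-coated pipettes, and the mechanism is unknown, so track drift and survival in your own cells.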